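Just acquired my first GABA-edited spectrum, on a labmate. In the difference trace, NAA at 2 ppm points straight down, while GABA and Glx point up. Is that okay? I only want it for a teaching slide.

Yes, that's exactly how it should look. The editing pulse at 1.9 ppm also saturates the nearby NAA peak at 2.0 ppm, so subtracting OFF from ON leaves NAA negative, while edited GABA at 3.0 ppm and Glx at about 3.75 ppm come out positive.

For the slide, show roughly 4.2 to 1.5 ppm, decreasing from left to right, and label the 3.0 ppm peak GABA+, since it includes co-edited macromolecules. Putting the ON and OFF traces above it lets students see creatine cancel and where the inverted NAA comes from.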